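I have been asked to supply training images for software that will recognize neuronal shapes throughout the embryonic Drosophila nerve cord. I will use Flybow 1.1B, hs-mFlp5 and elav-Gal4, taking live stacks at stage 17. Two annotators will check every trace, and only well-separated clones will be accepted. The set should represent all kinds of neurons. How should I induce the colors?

Tangled axons could corrupt the traces, but accepting only well-separated clones deals with that. The harder issue is that a timed event will choose my examples from a population that arises in sequence. If the event works only on cells at a certain stage, my apparently random sample will be sorted by birth time.

Flybow appears to switch in neuroblasts after they leave the neuroectoderm, often following their first division. With one early shock, the software would see few neurons from late lineages and few first-born neurons. A test set drawn from the same images would hide both weaknesses.

So I need two cohorts from one-hour collections at 25°C. I will shock one at stages 5–8 (2.5–3.5 hours) and the other at stage 11 (6–7 hours), beginning with 28 minutes at 37°C and adjusting for separable clones. Each image will carry its lineage and cohort, so that I can balance the set, taking early lineages from the first cohort. This still won't supply aCC, pCC or TB reliably, and RP2 will be rare. For those first-born cells I will add DiI-labeled clones, or list them as outside the software's training.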